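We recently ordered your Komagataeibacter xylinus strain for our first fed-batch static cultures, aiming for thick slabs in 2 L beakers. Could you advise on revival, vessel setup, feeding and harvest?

For thick slabs, start with a shallow static culture at 28 to 30 °C and feed small amounts onto the pellicle, where new cellulose forms. Anchor it in mesh, since even small feeds can submerge a floating pellicle and start a separate sheet above. Allow about two weeks for revival and starter preparation, then roughly four to eight for a few centimetres of growth.

Hestrin-Schramm medium is the usual choice. Per litre, it contains 20 g glucose, 5 g peptone, 5 g yeast extract, 2.7 g disodium phosphate and 1.15 g citric acid, at pH 6. Autoclave the glucose separately to limit browning.

- Revive according to the sheet supplied with the strain. Typically, you suspend a freeze-dried pellet in 0.5 mL of medium, inoculate 5 mL of broth and a plate, and wait 3 to 7 days for a surface film. Freeze early stocks in 20% glycerol at minus 80 °C.
- Grow the starter for three days without shaking, since shaking favours non-producing mutants. Just before use, swirl it hard to release cells from the film.
- Hang stainless steel mesh from the rim, rigid and level at the 300 mL line. Start with openings near 1 mm so the cellulose grows into them. Around 0.2 mm won't grip, while 2 mm loses more material at harvest.
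- Autoclave each beaker with its mesh and a breathable cover, then add 270 mL of medium and 30 mL of starter, so the surface sits at the mesh. Keep it away from fans and vibration, with a water tray nearby.
- Begin feeding once the mat is firm, usually on day five to seven. Gently distribute about 13 mL (a 1 mm layer) over it daily, reducing this if medium keeps pooling.
- Harvest slightly thicker than you need and peel off the mesh. Wearing goggles and gloves, treat with 0.1 to 0.5 M NaOH at 80 °C in repeated two-hour baths, then wash until the core is white and neutral, which can take over a week. Autoclave in water and refrigerate.

The commonest problem is a slab that splits into layers, usually because feeding submerged it. Check attachment first, then feed size. If growth stalls, check for a dry surface or a pH below about 3.5. Run at least three beakers so that you can cut one open midway. If around 1 cm is enough, an unfed culture 4 to 5 cm deep is simpler and needs no mesh.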